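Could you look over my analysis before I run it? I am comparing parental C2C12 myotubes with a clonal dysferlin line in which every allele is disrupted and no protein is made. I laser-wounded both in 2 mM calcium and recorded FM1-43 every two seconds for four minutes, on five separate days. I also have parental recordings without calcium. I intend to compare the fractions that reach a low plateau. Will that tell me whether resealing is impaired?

These curves arise because dye enters through the wound and lights up internal membranes until the hole closes. They can become hard to read after partial knockdown, probably because cells retain different amounts of protein. About half may then defy classification, and the remedy is to map cells on a grid and score their presence an hour later. With annexin shRNAs, one also transduces after differentiation starts to protect fusion.

Your clone makes no dysferlin, so there is no residual protein to vary. Go ahead with your analysis.

1. Subtract background and align each trace to the moment of wounding.
2. Set boundaries from the parental recordings with and without calcium.
3. Call low plateaus repaired and large continuing rises unrepaired, listing any others as undetermined.
4. Divide repaired cells by all wounded cells for each line and day, and compare the lines with days as replicates.

Laboratories differ on how often ambiguous curves occur, so overlay yours to check their separation. Restoring dysferlin would confirm that any defect comes from its absence.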